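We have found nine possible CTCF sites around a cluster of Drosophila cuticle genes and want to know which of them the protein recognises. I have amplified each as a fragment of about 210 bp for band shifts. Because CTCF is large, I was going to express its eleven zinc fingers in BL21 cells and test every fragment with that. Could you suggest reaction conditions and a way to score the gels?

Make full-length GST-CTCF your screening protein. This choice matters most, because the eleven fingers by themselves can leave a genuine site looking unbound. Regions beyond the fingers may assist binding, or the fragment may fold poorly. The evidence is only qualitative, so I cannot predict how many of your nine it would miss, although running both forms would tell you.

1. Fuse the complete coding region to GST and purify it from your bacteria. Despite its size, you can obtain enough active protein. Check its integrity by SDS-PAGE, bearing in mind a calculated mass of roughly 120 kDa. Tackle degradation with cooler induction first.

2. Build your shorter fusion only if you want a companion, for instance to distinguish one bound molecule from two at neighbouring motifs. Compare equal moles, using pmol = ng ÷ kDa, since equal weights would give more molecules of the fragment.

3. Label your fragments, which already fall within the useful range of 150–250 bp. Supplement PBS (pH 7.4) to give 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Add probe and, initially, 0.2 µg of protein, then leave the mixture at room temperature for 15 minutes.

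4. Load a 3.5% native polyacrylamide gel in TAE and apply 12 V/cm for three hours at 4°C. Reserve lanes for GST by itself, a proven CTCF site and unrelated DNA.

5. When those controls behave, call any fragment shifted by the full-length fusion positive, whatever the fingers do. A motif mutation can settle doubts about specificity. Reject a fragment only after it fails at every level of a full-length titration that works on the proven site.

You will then know which sites CTCF can recognise. Even a strong match that shifts well may be vacant in the fly, so examine occupancy separately by chromatin immunoprecipitation.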